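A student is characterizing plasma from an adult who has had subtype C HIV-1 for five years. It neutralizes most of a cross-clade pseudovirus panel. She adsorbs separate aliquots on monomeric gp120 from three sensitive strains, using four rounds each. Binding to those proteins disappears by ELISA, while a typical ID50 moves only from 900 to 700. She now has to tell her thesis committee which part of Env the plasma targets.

Question 1. What is the customary reading, and why does it fail?

The customary reading rejects the N332 supersite because familiar N332 monoclonals bind monomers. Yet perhaps half of N332-dependent broad plasmas deplete poorly. Her ratio of about 1.3 is under the twofold threshold, and her ELISA shows only that antibodies binding those preparations are gone.

Question 2. Which experiment must come next?

She should compare parental pseudoviruses with single and double N332-supersite glycan knockouts, dividing parental ID50 by mutant ID50. Doubles matter because antibodies can use neighboring glycans. Losses in more than three backgrounds, ideally across subtypes, outweigh failed adsorption. The apex, interface and membrane-proximal region also remain candidates, while the CD4-binding site is provisionally unlikely.

Question 3. If the knockouts consistently lower the titer, what can she claim?

She can report N332 dependence, but proving the epitope requires isolated antibodies because mutations can alter conformation. Laboratories disagree on how often such plasmas resist depletion, so she should compare both assays for every donor she maps.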